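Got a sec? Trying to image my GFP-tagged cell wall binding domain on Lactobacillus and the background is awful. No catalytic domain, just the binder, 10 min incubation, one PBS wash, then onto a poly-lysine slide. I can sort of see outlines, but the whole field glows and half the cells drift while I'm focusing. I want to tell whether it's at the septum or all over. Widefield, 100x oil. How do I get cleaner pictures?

The glow is most likely unbound GFP fusion, since one wash leaves plenty behind and poly-lysine can hold it on the glass. Wash more and mount on an agarose pad, which will also stop the drift.

1. Use mid-log cells so that plenty have septa. Wash them twice in PBS before labelling, because MRS is strongly autofluorescent.
2. Spin the protein at top speed for 10 minutes to remove aggregates. Try 0.1, 0.5 and 2 µM for your usual 10 minutes, in PBS with 1% BSA. Excess protein can mask a septal preference.
3. Wash three times in 1 mL PBS, spinning for 2 minutes at about 5,000 g. Change tubes once, and resuspend in 20 to 50 µL.
4. Set 1.5% agarose in PBS between two slides. Add 1 µL of cells, let it soak in for a minute, and cover with a No. 1.5 coverslip.
5. Focus in phase contrast or brightfield, close the field diaphragm around your area, and start at 100 to 300 ms without saturating pixels. Image promptly, before the binder dissociates.

To find any remaining background, image a bare pad and unlabelled cells at the same settings. A glowing pad points to the agarose, oil or optics, and glowing cells to autofluorescence. Haze only in the labelled sample means free protein. If washing strips the cell signal too, go back to one or two quick washes with less protein. If the outlines stay faint, check on a gel that GFP hasn't been cleaved off. GFP alone is a good control for nonspecific sticking.

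When you score the pattern, remember that a septum has two layers of wall, so even uniform binding can look up to about twice as bright there. Compare septal and side wall intensity in Fiji, after background subtraction, for 50 or so dividing cells. A ratio well above two, or a midcell band with dark side walls, supports real septal targeting.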